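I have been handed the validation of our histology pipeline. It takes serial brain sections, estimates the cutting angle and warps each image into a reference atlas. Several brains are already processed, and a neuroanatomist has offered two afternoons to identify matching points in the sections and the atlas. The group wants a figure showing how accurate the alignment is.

What catches my attention is that our only reference will be one person's judgement. If she misses by more than the software does, my figure will mostly describe her. A second pass would not expose a habit of choosing the wrong section, so some of her time must go to images whose answer I know.

I will have her define about 20 scattered atlas landmarks. Then I will cut the atlas digitally at our usual tilt and spacing, add shifts, rotations, realistic warps and contrast changes, and keep the true mapping G. The unchanged pipeline will estimate T. She will mark the unregistered slices blind, choosing sections herself, and do the real brains too.

For landmark a, its true stack position s and her mark h, I get her error from |G(h) − a|, the software's from |T(s) − G(s)| and the combination from |T(h) − a|.

My figure will show all three distributions beside the real distances, which I will label as combined error. The caption must say that the simulation flatters the software, since it has the atlas's own anatomy and no tears.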